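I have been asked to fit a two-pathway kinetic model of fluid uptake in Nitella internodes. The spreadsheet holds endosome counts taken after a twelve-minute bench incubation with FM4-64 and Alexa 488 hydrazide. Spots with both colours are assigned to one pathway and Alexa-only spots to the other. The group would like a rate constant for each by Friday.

First I need counts from prechilled cells given both dyes together on ice for about 45 minutes, washed cold, then warmed. The wall may delay the dyes unequally, so a brief warm incubation could create my entire second pathway. Cold suspends uptake while both arrive. I'll compare the fraction of Alexa spots carrying FM4-64 after warm and cold loading at equal chase times. If Alexa-only spots mostly disappear, they can't justify a second rate constant. The wall explanation is unproven and the timing comes from Chara, so I'll check loading time and cold recovery in Nitella.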